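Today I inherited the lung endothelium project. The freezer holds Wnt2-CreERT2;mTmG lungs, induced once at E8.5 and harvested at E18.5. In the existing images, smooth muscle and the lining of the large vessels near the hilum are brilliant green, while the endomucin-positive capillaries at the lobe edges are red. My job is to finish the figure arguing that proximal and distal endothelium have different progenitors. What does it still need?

It needs a reporter that recombines more readily. With this driver, the dimmer R26R-EYFP can label over ten times as many cells as mTmG, although both sit at Rosa26. Those red capillaries could descend from progenitors that never switched their reporter, however bright the large vessels look.

I will cross the driver to EYFP/mTmG mice, repeat the pulse, and compare single-reporter littermates after anti-GFP staining, counting labeled endomucin-positive, VWF-negative cells. I expect EYFP to reveal a capillary contribution, so the claim of separate origins stays out of the figure.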